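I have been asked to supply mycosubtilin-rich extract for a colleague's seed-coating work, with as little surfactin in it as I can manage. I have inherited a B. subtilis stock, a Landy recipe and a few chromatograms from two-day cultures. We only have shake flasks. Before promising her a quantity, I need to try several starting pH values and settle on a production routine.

I should buffer every flask with 100 mM MOPS alone. MES would hold the acidic conditions slightly steadier, but at that strength it can cost around five-sixths of the mycosubtilin, and I might discard my best pH.

I will measure pH and both products every 12 hours through at least hour 72. Mycosubtilin can peak and fall, while surfactin may build after day two, so timing determines what her extract contains.

Support for the MES effect is thin across strains. A side comparison of the buffers at pH 6.5 will check ours.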